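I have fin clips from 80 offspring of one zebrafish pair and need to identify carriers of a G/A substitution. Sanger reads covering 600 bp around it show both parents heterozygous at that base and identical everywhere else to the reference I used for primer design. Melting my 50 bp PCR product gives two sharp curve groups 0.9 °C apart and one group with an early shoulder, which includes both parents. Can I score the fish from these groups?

Yes, go ahead. Short products can mislead when one chromosome carries a variant beneath a primer, even at its 5' end, because that allele may amplify late and make a heterozygote resemble a homozygote. Your reads show that all four parental chromosomes match both primers, so the offspring have no such variant to inherit.

Score the shouldered group as GA carriers, the higher-melting sharp group as GG and the lower as AA. Keep the parents and a no-template control on each plate as usual. You need no further sequencing or redesign.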